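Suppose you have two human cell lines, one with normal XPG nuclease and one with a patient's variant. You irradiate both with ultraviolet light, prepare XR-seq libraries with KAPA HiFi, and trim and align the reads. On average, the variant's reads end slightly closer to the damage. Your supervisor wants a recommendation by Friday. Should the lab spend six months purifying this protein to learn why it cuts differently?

That decision depends on read ends being cuts. This polymerase can amplify fragments lacking a 3′ adapter by priming on insert bases resembling the adapter's beginning. Trimming deletes those bases, pulling the apparent incision toward the damage and leaving a false motif downstream. Your libraries might simply differ in how often that happened.

So, length by length, count reads followed in the genome by the adapter's first three bases. If matches exceed chance, particularly among short reads, drop every matching read from both libraries. Compare the incisions again before anyone purifies protein.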